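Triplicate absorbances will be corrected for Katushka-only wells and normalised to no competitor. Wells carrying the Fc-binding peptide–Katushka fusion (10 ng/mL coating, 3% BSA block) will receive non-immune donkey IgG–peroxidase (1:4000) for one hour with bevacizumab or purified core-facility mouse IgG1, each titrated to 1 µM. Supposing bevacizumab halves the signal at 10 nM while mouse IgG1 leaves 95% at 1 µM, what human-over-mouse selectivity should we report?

Your assay depends on the peptide capturing donkey IgG through a site that competitors can block, so the first question is whether that tracer is suitable. If it did not bind, you would have no signal above the Katushka-only wells, and if it merely stuck to the plate, 10 nM bevacizumab would be very unlikely to halve the corrected signal. Your human curve therefore shows that competition registers. The tracer's concentration and affinity affect the absolute IC50, but they should shift both competitors by about the same factor.

The mouse preparation could also look inactive because it is degraded or more dilute than labelled. For simple competition, though, 95% remaining signal corresponds to only about 0.5 nM bevacizumab. An equally potent mouse antibody would have to be more than 99.9% missing or damaged to give that result, and even one ten times weaker would have to be about 99.5% inactive. That is implausible for purified IgG, particularly as only its Fc needs to be intact. An ordinary concentration error would not change your conclusion.

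What limits the number is that the mouse curve never reaches its midpoint. Extrapolating from 5% inhibition gives an IC50 of roughly 20 µM and a ratio near 2,000, but 95% is hard to distinguish from no inhibition in a plate assay, so I would not quote that figure.

Report greater than 100-fold selectivity for human IgG1 (bevacizumab) over mouse IgG1, based on IC50 values of about 10 nM and greater than 1 µM. Add that the mouse antibody gave only about 5% inhibition at 1 µM, which shows that the bound is conservative. Keep the subclass in the statement, since you have not tested the other mouse subclasses.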